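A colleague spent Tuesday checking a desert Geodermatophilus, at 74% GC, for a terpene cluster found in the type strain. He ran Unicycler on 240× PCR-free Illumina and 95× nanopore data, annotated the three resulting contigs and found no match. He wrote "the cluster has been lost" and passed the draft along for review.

The 74% GC content makes this claim premature. Unicycler depends on its Illumina graph, which at that composition can omit entire clusters even from excellent libraries. He should build a nanopore-only assembly, polish it with short reads if needed, and compare it with his contigs by nucleotide alignment. Absence is justified only if that assembly lacks the cluster and raw long reads mapped to the type strain agree. Not every lab sees such omissions, so he needs to check. Meanwhile, the draft should read "not detected with Unicycler".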